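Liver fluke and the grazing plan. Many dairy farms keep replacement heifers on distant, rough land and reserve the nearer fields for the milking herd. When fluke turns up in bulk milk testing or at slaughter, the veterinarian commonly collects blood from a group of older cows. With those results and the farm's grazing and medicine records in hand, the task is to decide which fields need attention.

Even a mostly positive group cannot locate transmission. Without treatment, a few flukes surviving from heifer grazing appear able to maintain antibodies in many cows for years. Compare numerical antibody levels across ages and examine faeces. Persistence tends to give modest levels that decline with age and few eggs, whereas reinfection tends to give consistently high levels, strong coproantigen and several egg shedders. The supporting observations are limited, so confirm by following seronegative cows from turnout to housing. Their seroconversion implicates the adult fields, provided they had no other exposure.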